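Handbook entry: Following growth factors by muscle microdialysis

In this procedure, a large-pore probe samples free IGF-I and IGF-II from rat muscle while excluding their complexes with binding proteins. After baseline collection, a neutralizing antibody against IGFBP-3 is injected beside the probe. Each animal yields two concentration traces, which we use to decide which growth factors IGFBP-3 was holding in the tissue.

1. Preload immobilized IGFBP-3 with each IGF separately. Adding antibody first would test only prevention of binding.
2. Add antibody or isotype IgG at the expected tissue exposure, keeping IGF constant. Test both IGFs, because an antibody can release one and leave the other despite overlapping sites.
3. Wash, detect retained IGF, and subtract background. The fraction displaced is 1 − (antibody signal / isotype signal).
4. Mark a flat trace as inconclusive unless that IGF was displaced, because the probe cannot see a pool that stays bound, however large it is.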